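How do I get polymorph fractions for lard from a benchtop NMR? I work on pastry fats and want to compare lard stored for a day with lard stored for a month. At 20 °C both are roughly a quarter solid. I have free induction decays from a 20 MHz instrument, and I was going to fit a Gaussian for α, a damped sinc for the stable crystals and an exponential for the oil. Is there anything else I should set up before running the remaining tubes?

Change both the acquisition and the fit. Real β/β′ crystals seem too varied for one sinc, so your Gaussian can pick up their signal. In a soft fat, that can reverse which form appears dominant.

Append a CPMG train to 100 µs of FID, continuing through the oil's decay. Run non-negative least squares on everything, using fixed shapes:

| Class | Shape | Grid |
|---|---|---|
| α | exp[−½(t/T)²] | 11–13 µs, 20 linear |
| β/β′ | exp[−½(Bt)²]·sin(At)/(At) | A = 0.145–0.190 rad/µs, 40 linear |
| β/β′ | exp(−t/T) | 17–45 µs, 100 logarithmic |
| Semisolid | exp(−t/T) | 50 µs–2 ms, 100 logarithmic |
| Liquid | exp(−t/T) | 2 ms–1.2 s, 100 logarithmic |

Tune B on a well-aged sample, starting around 0.063 µs⁻¹, then lock it. Pool both β/β′ rows and express each class as a share of the total.

This cannot tell β′ from β, so it will miss that change during storage. The windows were developed for cocoa butter, so check some lard by diffraction. Use replicates too, because scatter of several percentage points is normal with so little solid.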